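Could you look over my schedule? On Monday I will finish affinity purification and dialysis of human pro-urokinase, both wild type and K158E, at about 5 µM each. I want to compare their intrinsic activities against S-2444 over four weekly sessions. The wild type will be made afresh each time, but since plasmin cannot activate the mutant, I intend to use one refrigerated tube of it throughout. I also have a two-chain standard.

Put both proteins into PBS, pH 7.4, with 10 mM benzamidine as soon as dialysis ends. Glutamate at position 158 stops plasmin, but urokinase itself seems able to cut there. Over a month, your unprotected tube could accumulate a percent or two of active enzyme, while the intrinsic activity you seek is a few tenths of a percent at most.

At each session, concentrate an aliquot if necessary while it is still inhibited. Pass it through size exclusion into plain buffer, because leftover benzamidine lowers rates. Immediately assay 100 nM protein with 50 µM S-2444 at 37 °C, beside a blank and your standard, and throw away the remainder. Run reducing and nonreducing gels too, as the column cannot separate two-chain from single-chain protein.

Track the apparent active fraction, which is the sample's blank-corrected rate per mole divided by the standard's under matching conditions. Take the first point on Monday. The mutant's activation is only modestly documented, and benzamidine has not been shown to protect for a month, so replace any batch whose fraction climbs beyond replicate error.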